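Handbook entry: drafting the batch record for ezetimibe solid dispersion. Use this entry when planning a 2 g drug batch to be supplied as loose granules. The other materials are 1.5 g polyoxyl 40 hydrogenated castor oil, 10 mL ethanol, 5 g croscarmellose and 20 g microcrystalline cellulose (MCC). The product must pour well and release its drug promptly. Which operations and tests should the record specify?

1. Dissolve the drug and surfactant in the ethanol, and mix with the croscarmellose only. Withholding MCC matters most, since including it here halves early release.
2. Dry for 24 hours at 40 °C to remove solvent, then collect the 0.297–0.850 mm fraction.
3. Blend in all 20 g of dry MCC, because 10 g leaves flow poor.
4. Prepare two small comparators: a dry blend, and the full composition dried together and sieved identically. Laboratories differ in their results, and drying with MCC accelerates some other formulations.
5. Test 10 mg drug equivalents in triplicate in 500 mL of 0.05 M acetate, pH 4.5, with 0.45% sodium lauryl sulfate, at 37 °C with paddles at 50 rpm. Sample at 10 and 45 minutes. Solubility and crystallinity cannot substitute, as slow granules can look good on both.
6. If the main batch leads, as expected at roughly 1.6 times the dry blend's early release, write steps 1–3 into the record. If a simpler comparator equals or beats it, specify that preparation.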